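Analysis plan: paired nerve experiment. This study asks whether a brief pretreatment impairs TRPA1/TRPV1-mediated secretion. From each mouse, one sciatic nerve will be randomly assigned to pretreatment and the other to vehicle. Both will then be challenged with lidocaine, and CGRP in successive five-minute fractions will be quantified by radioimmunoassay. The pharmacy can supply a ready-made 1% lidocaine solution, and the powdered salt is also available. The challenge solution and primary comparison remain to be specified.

Using the ready-made solution could yield a false finding of no effect. It contains about 37 mM lidocaine, and by 30 mM normal release has declined while secretion independent of both channels, partly sustained by intracellular calcium, obscures even their complete absence. Pairing reduces variation between animals but cannot recover that lost contrast. Radioimmunoassay, like ELISA, detects the peptide regardless of how it was released.

The challenge will therefore be 10 mM, prepared as 2.71 mg/mL anhydrous lidocaine hydrochloride in gassed synthetic interstitial fluid containing 1.5 mM calcium, at pH 7.4. At this concentration, disabling either channel should leave less than a tenth of the response.

Each nerve will receive one challenge at 32°C. Evoked release will equal the challenge fraction minus the preceding fraction. Treated-minus-vehicle differences within mice will be assessed by Wilcoxon signed-rank test.

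A reduction will not be attributed to one particular channel. Because evidence on other concentrations is sparse, any change of dose will first require showing that double-knockout nerves do not respond to it.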